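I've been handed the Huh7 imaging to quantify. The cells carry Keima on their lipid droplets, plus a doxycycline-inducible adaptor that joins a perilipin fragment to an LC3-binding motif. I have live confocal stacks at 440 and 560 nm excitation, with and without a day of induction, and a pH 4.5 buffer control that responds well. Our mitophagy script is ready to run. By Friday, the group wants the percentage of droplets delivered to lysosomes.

That script counts acidic objects, but lysosomes crammed with lipid may acidify poorly. I could miss the most droplets exactly where I induced delivery. The buffer control only proves that Keima responds when I supply the acid.

I need new stacks with tagged LAMP1 and a neutral lipid stain in separate channels. My baseline should be an expression-matched adaptor unable to bind LC3, since the perilipin fragment may itself increase storage.

I'll segment on summed Keima channels, calculate background-corrected I560/I440, and fix one cutoff at the 99th percentile of droplets in neutralized cells. For each condition, I need the fractions passing it among droplets enclosed by LAMP1 in 3D (s), free droplets (b), and all droplets (p). The fraction inside lysosomes is then (p − b)/(s − b). If s nears b, I'll use enclosure counts. If it's high throughout, thresholding will do.

Loaded lysosomes can also expel cargo, so I'll measure surface LAMP1 without permeabilizing, and triglyceride in cells and serum-free medium after six hours. Until those data exist, Friday's number gets labeled "acidified fraction."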